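When does agreement count as evidence?

Psychologists time people as they report either a large letter or the small letters composing it. The difference is consistent between halves of a session, yet reproduces poorly a week later, probably because a passing mental state colours both halves.

Geneticists size long DNA repeats by copying them with PCR. Measuring one product repeatedly tests only the instrument. Fresh reactions give shifted peaks, possibly because few long molecules get copied. In both fields, the convenient repeat leaves a major source of variation untouched.

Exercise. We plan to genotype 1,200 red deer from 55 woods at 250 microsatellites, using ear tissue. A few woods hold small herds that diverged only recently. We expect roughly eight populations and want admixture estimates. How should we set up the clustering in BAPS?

Solution. Any search needs a starting point, and reruns from similar starts can share an error. In BAPS, the maximum number of clusters, K, limits how fine that start is, so one ceiling resembles one session or one reaction. Unlike wandering peaks, though, this error has a direction: small herds get merged. More replicates at a modest ceiling may simply repeat the merger.

Obtain an outside standard by clustering whole woods, say ten times at K = 30. The best log marginal likelihood is attainable by individuals too, since grouping woods also groups deer. Then cluster individuals at ceilings of 100, 300, 500 and 800, until the score reaches that standard and levels off. Estimate admixture only from the best partition.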